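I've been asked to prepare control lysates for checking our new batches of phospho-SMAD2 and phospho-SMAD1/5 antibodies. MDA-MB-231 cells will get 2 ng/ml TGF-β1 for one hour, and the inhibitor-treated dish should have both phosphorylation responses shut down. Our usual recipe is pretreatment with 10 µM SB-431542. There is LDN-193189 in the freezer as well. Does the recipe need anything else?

Choosing inhibitors gets tricky when I want SMAD1/5 off and SMAD2 still responding. In these cells, 1 µM LDN-193189 blocks BMP4-induced SMAD1/5 phosphorylation but leaves part of the TGF-β response, so that job calls for adding 0.25 µM SB-431542.

Here, though, nothing needs sparing. TGFBR1 both phosphorylates SMAD2 and activates ACVR1, the receptor that phosphorylates SMAD1/5, and inhibiting it with 10 µM SB-431542 abolishes both responses. That is exactly the lysate requested. I'll use 10 µM SB-431542 alone, beside a vehicle dish, and harvest at one hour.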